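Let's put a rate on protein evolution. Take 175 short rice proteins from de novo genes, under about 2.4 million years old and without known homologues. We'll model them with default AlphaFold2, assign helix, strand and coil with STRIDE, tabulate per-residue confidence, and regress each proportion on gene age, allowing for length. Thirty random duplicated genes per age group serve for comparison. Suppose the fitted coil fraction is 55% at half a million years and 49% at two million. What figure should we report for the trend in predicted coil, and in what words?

We should report a decline of about 4 percentage points per million years, in words such as these: "Among these rice de novo proteins, the coil fraction assigned to AlphaFold2 models decreases with gene age by about 4 percentage points per million years, after adjustment for length."

The fitted value falls by 6 points over 1.5 million years, which gives that slope. We say percentage points because "4% per million years" could be read as a relative change. We should attach the regression's confidence interval and give the duplicates' slope alongside it.

We keep the reference to models because AlphaFold2 has little alignment information for proteins without homologues, and low-confidence regions often appear as coil. That limits how far we can equate the figure with physical folding, but it does not alter the trend in predicted coil, and our confidence scores let readers judge the models. The figure compares different genes of different ages and applies within the sampled span of roughly 2.4 million years.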